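A fly geneticist would naturally assume that if silencing a gene with a heart driver shortens life, the heart is responsible. But silencing certain calcium entry genes with one such driver also damages wings, probably because it acts in the pumps serving them. Wing damage shortens life too, and the heart gets the blame.

Now take an immunologist counting rare innate lymphoid cells in mice with a fluorescent reporter. T cells carry it too, and enough slip through to inflate the count, mouse after mouse. In each case, a tool named for one target reaches others, and their contribution goes on the target's account.

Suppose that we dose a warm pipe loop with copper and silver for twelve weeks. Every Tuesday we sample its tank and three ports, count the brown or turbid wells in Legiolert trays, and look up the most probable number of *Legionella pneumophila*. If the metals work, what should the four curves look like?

You want to say that all four will fall. But the changed well is our driver or reporter, *L. pneumophila* is our intended target, and other bacteria that change wells are our wing pumps or T cells. Should one colonize a port, that curve could stay at the ceiling, and we would announce a resistant hot spot. We can't predict which port, if any.

Legiolert false positives really can dominate one port, week after week, while the tank gives true positives. So confirm every tray before it goes in the waste. Under BSL-2 containment, pick positive wells at random, large and small, and run species-specific PCR. Ten confirmations out of ten give you 95% confidence that at least 74% are real. If any fail, test the others and recalculate from the confirmed wells. Only then plot your curves and judge the metals.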